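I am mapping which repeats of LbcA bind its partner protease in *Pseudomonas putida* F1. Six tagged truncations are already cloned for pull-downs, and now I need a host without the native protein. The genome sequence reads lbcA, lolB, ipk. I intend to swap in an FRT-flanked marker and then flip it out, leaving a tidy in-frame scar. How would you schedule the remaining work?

Drop the excision step. An in-frame scar may leave the essential lolB and ipk underexpressed, so you might never obtain your host.

First, replace lbcA with aacC1, oriented with the operon, carrying its promoter and lacking a terminator. Preserve lolB's ribosome-binding site and start. Counterselect with gentamicin present, confirm that vector and native gene are absent, and keep the marker. Then introduce your truncations under another antibiotic.

This choice extrapolates from limited *P. aeruginosa* precedent, and the promoter's contribution is unproven, so check downstream RNA against wild type before the pull-downs.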